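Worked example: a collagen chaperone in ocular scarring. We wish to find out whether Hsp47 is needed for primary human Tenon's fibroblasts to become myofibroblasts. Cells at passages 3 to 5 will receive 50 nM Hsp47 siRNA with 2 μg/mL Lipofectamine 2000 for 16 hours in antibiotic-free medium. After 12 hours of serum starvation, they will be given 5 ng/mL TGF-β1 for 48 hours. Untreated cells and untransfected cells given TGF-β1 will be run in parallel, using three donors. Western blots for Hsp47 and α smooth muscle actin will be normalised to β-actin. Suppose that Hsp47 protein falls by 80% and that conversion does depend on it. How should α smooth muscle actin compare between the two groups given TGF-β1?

TGF-β1 should raise α smooth muscle actin in untransfected Tenon's fibroblasts over 48 hours. If conversion requires Hsp47, removing most of that protein should blunt the rise.

Working backwards from a misleading result, the step the controls cannot see is transfection itself. Only the knockdown group receives lipid and RNA, so toxicity, reduced cell density or off-target silencing could lower α smooth muscle actin while the Hsp47 blot and TGF-β1 response looked correct. Sixteen hours with Lipofectamine followed by starvation may stress primary cells, but the doses are conventional. A modest nonspecific effect is plausible, and it would most likely add to the expected decrease. Hiding a real dependence would require transfection to stimulate conversion about as strongly as Hsp47 loss inhibits it, which is unlikely. This gap therefore limits attribution more than it threatens the predicted direction.

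A second possibility is that knockdown arrives too late or fades, since TGF-β1 itself induces Hsp47. However, stimulation starts 28 hours after transfection begins and harvest is at 76 hours, within the usual window for siRNA in slowly dividing cells. The stated 80% fall in protein also shows substantial depletion. Residual Hsp47, and any actin made before depletion was complete, would more likely leave a partial response than a normal one.

Normalised α smooth muscle actin should be lower in the Hsp47 siRNA plus TGF-β1 group than in untransfected cells given TGF-β1, probably lying between that group and the untreated baseline. The size of the decrease cannot be inferred from the 80% knockdown. To use the result as evidence that Hsp47 is responsible, the experiment should also include a matched non-targeting siRNA with TGF-β1, ideally with a second Hsp47 sequence.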